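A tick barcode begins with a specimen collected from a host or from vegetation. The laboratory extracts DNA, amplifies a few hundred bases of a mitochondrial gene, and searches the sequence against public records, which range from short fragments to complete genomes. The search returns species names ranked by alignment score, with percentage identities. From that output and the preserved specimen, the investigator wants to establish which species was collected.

Each reference has two origins. Its sequence comes from sequencing and assembly, while its name comes from somebody's identification. Either process can fail, and a search measures only sequence similarity.

Suppose a sequence from species A is deposited as species B. A new specimen of A can match it perfectly, so no identity threshold will reject the answer B. If A has no correctly named record, no close rival appears either. Extending the reference to a complete mitogenome changes none of this.

It follows that the alternatives must be represented. Enumerate the species plausible for the host and locality, resolve synonyms, and note gaps for each marker. Because a lone label cannot verify itself, assemble several independent sequences per species, preferably from morphologically identified vouchers, and produce the missing ones yourself.

It also follows that labels must be tested where the match occurs, since a faulty assembly can be sound elsewhere. Align references and queries over the exact amplicon and estimate a bootstrapped maximum-likelihood tree per marker. Suspend references that cluster with another species or far from their own until they are verified. Some may prove to be real lineages.

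Only now do cutoffs have meaning. Define distance as d = differing sites / compared sites, and choose a boundary in the gap between within-species and between-species values among verified records. Measure each query against the other records sharing its top hit's name. Zero distance to one and large distances to the rest cast doubt on that one.

Finally, seek evidence with a separate origin. Morphology supplies some, and a second marker supplies different reference records, although hybrids and shared mitochondria require nuclear genes. Assign a name when these agree. Otherwise, keep the voucher under a provisional name and investigate both the reference and contamination.

This reasoning does not tell us how frequent bad records are. Assess your own database by identifying known specimens excluded from its construction.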